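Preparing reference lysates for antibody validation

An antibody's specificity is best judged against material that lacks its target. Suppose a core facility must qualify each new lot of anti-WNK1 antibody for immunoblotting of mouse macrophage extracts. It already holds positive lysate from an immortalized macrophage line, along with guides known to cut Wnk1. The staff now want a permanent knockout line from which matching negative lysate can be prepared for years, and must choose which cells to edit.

The best parent is an immortalized line already deficient in caspase-1, ASC or NLRP3, since reference lysate needs no inflammasome. Wild-type cells seem the natural choice, but WNK1 loss promotes NLRP3 activation and probably eliminates nulls during outgrowth. The surviving heterozygotes still make protein, so a specific antibody would appear nonspecific. Edit the deficient line, sequence 30–40 clones, and prepare positive lysate from that same parent. Expect around one null in five, confirming each with an established antibody. This estimate has little evidence behind it, so adjust it after the first screen.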